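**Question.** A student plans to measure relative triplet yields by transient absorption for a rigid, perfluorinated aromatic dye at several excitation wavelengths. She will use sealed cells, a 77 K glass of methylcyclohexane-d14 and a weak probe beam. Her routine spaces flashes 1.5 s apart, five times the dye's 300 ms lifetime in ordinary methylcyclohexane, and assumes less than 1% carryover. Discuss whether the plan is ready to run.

**Model answer.** The waiting time assumes that a slow decay is unaffected by a change of matrix. However, 1/τ = k_intrinsic + k_matrix, and when the sum is small, a slight reduction in the second term produces a substantial rise in τ.

The sum here is 3.3 s⁻¹. If deuteration removed 1 s⁻¹, the lifetime would reach about 430 ms, and carryover would rise from 0.7% to 3%. Residual triplet absorption would then enter the pre-flash baseline, and the signal per flash would read low.

There is reason to suspect this despite the dye's lack of hydrogen. Deuterating only the frozen solvent can extend a hydrogen-free fullerene's triplet lifetime by about a third, probably because C–H vibrations are better energy acceptors than C–D vibrations. That rests on little evidence, and neither the effect nor its size is established for this dye.

She should therefore allow for a longer lifetime and measure it in the deuterated glass before collecting yields. Flashes 5 s apart, with a 3 s recording window, are a cautious start, and the window should be extended if it covers fewer than five lifetimes. She should then space the flashes by at least τ ln(100), and proceed once doubling that interval alters neither the amplitude per shot nor the fitted decay.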